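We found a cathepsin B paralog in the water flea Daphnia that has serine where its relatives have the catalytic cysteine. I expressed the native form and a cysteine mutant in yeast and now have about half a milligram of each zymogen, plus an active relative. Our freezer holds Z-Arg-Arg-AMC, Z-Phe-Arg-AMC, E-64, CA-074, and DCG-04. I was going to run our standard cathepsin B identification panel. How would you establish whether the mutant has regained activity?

Compare the mutant with its native parent immediately after brief activation. A standard panel expects normal inhibition and labeling, but a revived paralog can fail both tests and still cleave proteins. It may also degrade itself while you set up.

1. Inspect the alignment. Without Glu245, Z-Arg-Arg-AMC may go uncleaved. Changes at His110, His111, or Asp224 may compromise CA-074 binding and exopeptidase activity.
2. Process mutant and parent in exactly the same way. Run substrate blanks, a pepsin-only mock, untreated zymogen, and your active relative too.
3. Have the plate ready before adding immobilized pepsin at pH 4 and room temperature. Sample every minute or two at first, continuing to thirty minutes. Stop with 10 µM pepstatin A, spin away the beads, and read without delay. Use the most active time point thereafter, even if the relative needs much longer.
4. Begin with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in 200 µL of citrate-phosphate buffer. Record thirty minutes at room temperature and fit initial slopes. Try several enzyme concentrations and scan pH, since the optimum may differ from the relative's.
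5. Preincubate for fifteen minutes with 0.01 to 100 µM E-64 or CA-074. Divide each blank-subtracted slope by that of a vehicle control held equally long, so decay is not counted as inhibition.
6. Digest protein substrates in the presence of pepstatin. Run a gel to show that the parent matured and persisted, because a destroyed parent would look inactive regardless.

Report rescue if cleavage is reproducible, increases with processing and concentration, and is absent from parent and mock. Poor inhibition or an empty DCG-04 lane does not reverse that finding. Similar activity in the parent suggests contamination, and a fresh preparation helps rule out a stray yeast protease in the mutant batch.

These conditions have a narrow evidence base, so let your time course and titration guide you. Your mutant may prove stable and fully sensitive.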